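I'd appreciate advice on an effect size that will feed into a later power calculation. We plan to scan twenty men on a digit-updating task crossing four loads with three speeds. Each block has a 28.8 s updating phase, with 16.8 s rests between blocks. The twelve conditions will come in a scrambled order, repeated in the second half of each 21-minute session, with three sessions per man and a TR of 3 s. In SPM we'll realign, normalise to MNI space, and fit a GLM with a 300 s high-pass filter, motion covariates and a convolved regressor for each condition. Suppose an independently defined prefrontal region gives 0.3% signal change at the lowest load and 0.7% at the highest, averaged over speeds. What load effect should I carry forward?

The subtraction gives 0.4 percentage points, so I want to know whether anything affects the two loads unequally and fails to cancel.

My first thought is the filter. Each condition recurs only about every ten minutes, which is slower than the 300 s cutoff, and a particular order could put more of one load's variation into the discarded frequencies. However, each load is averaged over three speeds and so appears six times per session, roughly every 200 s, with scrambled blocks and rests placing much of the contrast at faster frequencies. More importantly, SPM applies the same filter to the data and the regressors. Whatever is removed from the response is also removed from its prediction, so the amplitude estimate loses some precision without systematically shrinking. The contrast would have to lie almost entirely below the cutoff frequency to become unstable, which would take long clusters of high and low loads. That is unlikely with this order.

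Next I consider the baseline. A 16.8 s rest doesn't allow the haemodynamic undershoot to finish, so 0.3% and 0.7% may both be slightly offset. They share a baseline, though, which cancels in their difference, and convolution models most of the overlap. Any remaining carryover should be a small fraction of the response and spread across different preceding conditions, far short of explaining 0.4 points. The loads also share block duration, speeds and region, and the region's independent definition avoids inflation from selection.

I would carry forward 0.4 percentage points of signal change for highest minus lowest load, averaged over speeds. For a paired power calculation, I would divide that by the standard deviation of the twenty men's individual high-minus-low differences, which already includes the noise cost of filtering. I would keep the same percent-signal scaling in the later study and adjust the variance if its scan time per person differs.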